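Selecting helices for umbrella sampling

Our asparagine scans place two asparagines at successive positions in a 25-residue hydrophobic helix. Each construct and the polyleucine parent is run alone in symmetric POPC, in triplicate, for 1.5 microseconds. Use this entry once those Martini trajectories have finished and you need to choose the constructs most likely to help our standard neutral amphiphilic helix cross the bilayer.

1. Remove constructs that left the transmembrane state, because the comparison assumes a spanning helix.
2. **Average the tail bead count within 2.0 nm laterally of the helix and 0.5 nm of the midplane, and subtract it from the parent's.** Central asparagines ease crossing by depleting these tails without admitting water, an effect that hydration and thinning miss.
3. Average the water count within 2.5 nm laterally and 2.0 nm of the midplane, and subtract the parent's. Inspect each leaflet for off-center pairs, since totals can hide one-sided entry.
4. Plot both differences against depth with replica errors, because counts may shift by only a few percent.
5. Select on tail loss, consulting water only for similar constructs. Water peaks at intermediate depth, although the barrier generally falls all the way inward. For that reason, take the deeper pair when results are unresolved.
6. Include the wettest construct in umbrella sampling alongside your selections. The ranking is unvalidated and outside results are mixed, so confirm it for your scan.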